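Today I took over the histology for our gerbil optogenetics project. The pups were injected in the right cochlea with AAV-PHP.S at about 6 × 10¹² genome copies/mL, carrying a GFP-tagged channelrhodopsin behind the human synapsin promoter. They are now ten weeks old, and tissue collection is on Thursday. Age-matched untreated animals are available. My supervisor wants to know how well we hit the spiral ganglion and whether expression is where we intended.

The second question determines how I cut. I cannot take the promoter as a guarantee, since under these conditions most inner hair cells may express alongside the neurons. Thin mid-modiolar sections would give me only a handful of hair cells per turn. I need long stretches of the row with the ganglion attached.

On Thursday I will fix both cochleae in 3.7% formaldehyde for an hour, then start seven days in 0.12 M EDTA. Next comes the essential step, which is cutting 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude. I will save one per turn that holds both populations.

Blocking takes two hours in 16% goat serum with 0.6% Triton. The primaries stay on for 72 hours at 4°C: chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 for neurons, and rabbit anti-calretinin at 1:500 for inner hair cells. I should expect calretinin in some neurons too. Secondaries need 48 hours, followed by clearing and mounting in FOCM.

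At 40×, I will collect 30 µm stacks, stepping 1 µm through the ganglion and 3 µm through the hair cells. I want total and positive neurons per volume, and total and positive hair cells per 100 µm. My hair cell cutoff will be the non-neural background mean plus two standard deviations.

Injected ears can lose over half their neurons, so percentages alone could flatter us. For both populations I will calculate survival as total over control density, transduction as positive over total density, and yield as positive over control density. The untreated animals must be the controls, because vector can reach the opposite ear.

If hair cells carry the opsin, I will propose comparing light responses with those of kanamycin-ablated ears. My expectations rest on sparse evidence at one titre, and this panel cannot settle expression in glia or outer hair cells.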